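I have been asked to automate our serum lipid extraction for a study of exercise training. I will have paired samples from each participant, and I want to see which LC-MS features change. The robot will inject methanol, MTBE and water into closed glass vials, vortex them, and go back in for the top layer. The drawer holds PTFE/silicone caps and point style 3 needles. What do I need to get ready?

I would instinctively use those caps, since they reseal and only PTFE faces the serum. But with repeated piercing and MTBE vortexing they give intense polysiloxane peaks. Perhaps the solvent washes exposed silicone, but I needn't settle that to get rid of the source. I'll order plain PTFE discs, which should bring the peaks down more than 100-fold. Red rubber backing would only get me about tenfold.

Those blunt needles would occasionally core a disc and could clog the syringe, so a conical side-port needle, style 5, goes on the same order.

I lose resealing, so I'll spike labeled standards at the start and park the vials at 4°C. My ratios could hide evaporation, so I'll also weigh a pierced vial of solvent before and after the longest pause. If it loses enough to matter, I'll try shortening the pause.

My first run will be blanks under both closures, with no piercing or vortexing skipped, and I'll compare the ladder of peaks 74.019 Da apart. If both are quiet, I keep the caps. If both are intense, I check solvents, other vials and the LC. If the discs are far cleaner, I switch.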